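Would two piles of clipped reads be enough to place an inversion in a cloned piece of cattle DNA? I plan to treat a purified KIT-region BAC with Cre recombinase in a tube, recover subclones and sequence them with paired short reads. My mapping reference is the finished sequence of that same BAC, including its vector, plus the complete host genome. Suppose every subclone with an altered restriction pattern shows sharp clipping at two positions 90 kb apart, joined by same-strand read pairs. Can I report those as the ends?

Clipping arises when only part of a read matches the place where the aligner puts it. It becomes misleading when the sample carries DNA that the reference lacks. At cattle KIT, one missing segment can produce clusters both at its true position and at a distant, intact site.

Your reference, however, is the finished sequence of the very molecule you are treating, and Cre only recombines DNA already present. Every read has its source available, and same-strand pairs are the ordinary signature of inversion. Take the junction coordinates from the split reads and report the 90 kb inversion.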